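A microscopist would naturally assume that a synaptic spot missing from yesterday's position has been eliminated. In developing cortex, though, spots wander, so a single survivor can be logged as both a disappearance and a birth. Whenever every discrepancy is booked as an event, commonplace variation pads the total.

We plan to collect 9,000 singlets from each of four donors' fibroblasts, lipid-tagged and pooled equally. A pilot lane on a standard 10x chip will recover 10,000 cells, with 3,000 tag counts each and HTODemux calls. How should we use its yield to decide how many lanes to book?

A stray second tag, like a displaced spot, may be recorded as an event that never occurred, here a doublet. HTODemux and GMM-Demux can overcall more as depth passes an optimum, though the size of the effect is poorly known. The pilot could thus understate yield and make us buy needless lanes. Unlike the microscopist, who needs more frequent images, we can reanalyse the same data.

1. Use demux_tags or deMULTIplex2 above roughly 100 tag counts per cell.
2. Expect 8% total doublets from loading, with 6% of droplets showing two tags.
3. Downsample tag reads, and distrust calls that climb past 6% with depth.
4. Check also for too few doublets or many unassigned cells.
5. Book from the validated yield. At about 2,300 singlets per donor per lane, four lanes would only just suffice.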